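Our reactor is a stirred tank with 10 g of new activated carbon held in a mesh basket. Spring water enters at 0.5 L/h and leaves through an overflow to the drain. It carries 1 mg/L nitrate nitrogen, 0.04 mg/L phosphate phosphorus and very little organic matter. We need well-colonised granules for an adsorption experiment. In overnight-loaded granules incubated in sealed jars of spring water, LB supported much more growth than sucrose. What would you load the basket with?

Most people would try LB first, since it is a complete medium and did best in the jars. However, the jars had a fixed stock of minerals. Your tank continually replaces its water while retaining the granules and their adsorbed substrate, just as a column does.

Calculate supply as concentration × flow × time ÷ dry carbon mass. Over eight days, 96 L will deliver 9.6 mg nitrogen and about 0.38 mg phosphorus per gram. Using 10 mg of substrate carbon takes no more than roughly 1.2 mg and 0.26 mg, respectively. The feed can therefore support sucrose, which adsorbs strongly and may give several times the biofilm that LB does.

Shake your 10 g in 500 mL of sterile 0.48 g/L sucrose for 24 hours. Rinse briefly, fill the basket and keep the feed running. Collect granules around day eight, before biomass declines.

The evidence is limited to columns on one groundwater. Verify the gain with separate LB-loaded and unloaded runs, sonicating identically and counting cells per dry gram by flow cytometry.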